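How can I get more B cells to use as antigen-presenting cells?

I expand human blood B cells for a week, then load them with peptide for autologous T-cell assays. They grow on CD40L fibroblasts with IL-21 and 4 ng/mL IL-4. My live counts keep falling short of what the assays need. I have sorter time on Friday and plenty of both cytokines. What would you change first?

The usual first move is to sort brighter feeders and raise IL-4, but that could shrink your harvest. With IL-21 present, even 1 ng/mL IL-4 can impair survival and expansion, and stronger CD40L makes it worse.

Drop IL-4 and keep IL-21 near 10 ng/mL. If you ever need IL-4 for IgE switching, use lots of dim feeders, around 4,000 per 1,000 B cells, for better early growth. This isn't established across many lines or donors, so split a few samples with and without IL-4, compare live counts, and check that peptide presentation holds up.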